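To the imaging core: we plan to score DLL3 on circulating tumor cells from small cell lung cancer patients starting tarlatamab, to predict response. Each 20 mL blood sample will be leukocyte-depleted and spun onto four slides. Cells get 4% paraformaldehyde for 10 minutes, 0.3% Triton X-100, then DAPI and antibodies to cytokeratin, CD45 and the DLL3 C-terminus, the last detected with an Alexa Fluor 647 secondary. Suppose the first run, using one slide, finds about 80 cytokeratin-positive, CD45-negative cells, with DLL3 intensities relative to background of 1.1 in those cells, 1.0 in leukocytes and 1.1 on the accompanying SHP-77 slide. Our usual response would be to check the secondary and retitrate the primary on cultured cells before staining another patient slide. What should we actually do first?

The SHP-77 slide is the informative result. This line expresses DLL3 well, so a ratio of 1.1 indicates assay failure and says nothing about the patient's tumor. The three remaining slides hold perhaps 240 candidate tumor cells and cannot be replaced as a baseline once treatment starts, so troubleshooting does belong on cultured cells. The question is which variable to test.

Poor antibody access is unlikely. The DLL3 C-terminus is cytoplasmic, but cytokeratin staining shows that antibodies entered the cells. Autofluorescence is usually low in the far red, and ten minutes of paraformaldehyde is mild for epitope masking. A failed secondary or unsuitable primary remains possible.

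So do incorrect far-red settings and a primary that is too dilute. Does anything in the run distinguish among these? Readings of 1.1, 1.0 and 1.1 are all essentially background, which any of these faults would produce. Cytokeratin and CD45 were detected with other antibodies in other channels, so no part of the DLL3 detection has yet been shown to work. Nothing singles out the cell preparation, and changing it would be hard to interpret while the reagents remain untested.

The order of testing follows from what depends on what. A titration cannot be read unless the secondary and the imaging channel work, whereas both can be tested without the DLL3 antibody.

The usual response is therefore the right one, although the faulty step cannot yet be named. The secondary should first be checked against the primary's host species and shown to give a far-red signal with a proven primary from that species. The DLL3 antibody should then be retitrated on fresh SHP-77 slides, in twofold steps spanning the supplier's recommended concentration, with a slide lacking primary to define background. The three patient slides should be held until SHP-77 stains clearly.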